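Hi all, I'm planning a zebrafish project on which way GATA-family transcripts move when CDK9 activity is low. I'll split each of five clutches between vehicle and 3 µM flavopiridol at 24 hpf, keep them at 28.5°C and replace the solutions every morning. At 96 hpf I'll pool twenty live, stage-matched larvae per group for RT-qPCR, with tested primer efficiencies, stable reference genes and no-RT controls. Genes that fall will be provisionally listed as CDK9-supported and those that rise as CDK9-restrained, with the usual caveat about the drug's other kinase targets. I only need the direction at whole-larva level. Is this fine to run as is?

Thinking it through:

Splitting five clutches handles family differences, twenty larvae per pool dampens individual variation, and daily renewal limits drug depletion. Other kinase targets are already acknowledged. What remains is whether the sign of a change at 96 hpf represents the response to low CDK9 activity.

Once flavopiridol reaches a cell, it blocks polymerase pause release within minutes, and transcription factor mRNAs commonly turn over within a few hours. A 72-hour exposure therefore spans perhaps dozens of transcript half-lives, leaving little trace of the initial response. Larvae that are still alive and developing must also retain considerable transcription, so inhibition in the sampled animals is probably partial.

Partial inhibition leaves room for feedback. Blocking CDK9 releases P-TEFb from its inactive 7SK reserve, and some genes can recover or overshoot during continued treatment. Fresh drug does not prevent that adaptation. The same three days cover much of the growth of the gut, liver, heart and blood, all of which express GATA genes. If a transcript falls by 30% per cell while its tissue's share of larval RNA rises by half, the fall disappears. Stage matching only partly controls this, and references with steady Ct values at equal RNA input cannot reveal a general decline per larva.

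There is thus a substantial risk, though no certainty for any one gene, that a CDK9-supported transcript will appear unchanged or elevated and be mislabelled. Since direction is the whole objective, the plan should change. Base the labels on a short exposure of about four hours, from 92 to 96 hpf if that is the stage of interest, with an external RNA spike added per larva at lysis. The three-day result can then be reported separately as the response to chronic treatment.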